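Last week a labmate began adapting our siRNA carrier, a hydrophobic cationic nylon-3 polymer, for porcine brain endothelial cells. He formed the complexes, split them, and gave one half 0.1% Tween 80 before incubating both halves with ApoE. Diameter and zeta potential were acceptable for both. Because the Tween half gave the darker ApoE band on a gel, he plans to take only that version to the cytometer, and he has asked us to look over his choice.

He is probably discarding the better preparation. Tween 80 is polysorbate 80, which helps ApoE adsorb to solid particles. On polyplexes it also increases binding, but it can eliminate nearly all cellular uptake with no warning from diameter or charge. Band intensity therefore cannot rank these samples.

The version to carry forward is the one with ApoE alone. He should let fresh complexes form for 30 minutes in 10 mM HEPES at pH 7.2, then give them 12.5 µg/mL ApoE for an hour at room temperature. Each well of a 24-well plate gets 50 pmol labelled siRNA in serum-free medium for 24 hours, with volume-matched uncoated complexes and free siRNA as references. Trypan blue quenching matters here, because hydrophobic polymers cling to the outside of cells.

Such a polymer might gain half again in uptake, well beyond what PEI gains, although that estimate may not transfer to pig endothelium. He should confirm any gain by knockdown. If he still wants Tween, he must first test its effect on uptake without ApoE.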